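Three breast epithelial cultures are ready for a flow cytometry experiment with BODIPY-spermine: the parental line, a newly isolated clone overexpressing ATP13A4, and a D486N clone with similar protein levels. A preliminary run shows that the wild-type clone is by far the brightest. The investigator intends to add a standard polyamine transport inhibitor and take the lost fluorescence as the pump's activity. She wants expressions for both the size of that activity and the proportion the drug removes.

Use the mutant to measure the activity, and use a 30-minute pretreatment with 10 µM MGBG, or methylglyoxal bis(guanylhydrazone), to reduce it.

Polyamines are thought to enter by endocytosis before ATP13A4 pumps them into the cytosol. After background subtraction, mutant fluorescence M therefore represents everything that occurs without extra pumping. Wild-type fluorescence is W = M + T, which gives the transporter signal as T = W − M.

Suppose a drug removes a fraction f of T and an amount c from the shared baseline. The treated readings become Md = M − c and Wd = M − c + (1 − f)T. The proposed subtraction yields W − Wd = fT + c. This reliably measures T only if blockade is complete and the baseline is undisturbed.

The standard inhibitor, benzyl viologen, can miss the first condition entirely. Although it reduces native uptake in some breast cancer cells, f can be about zero in epithelial overexpressers. The subtraction then returns almost nothing, even when ATP13A4 raises spermine uptake by tens of times. MGBG competes as a spermidine analog and should give a positive f, with c near zero.

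Since Wd − Md = (1 − f)T, the baseline cancels and f = 1 − (Wd − Md)/(W − M).

Obtain the readings as follows.

1. Prepare each line with heat-inactivated serum and no aminoguanidine, keeping unstained samples for background.
2. Apply the MGBG pretreatment or vehicle.
3. Incubate with 1 µM BODIPY-spermine for two hours, wash, and measure mean fluorescence.
4. Confirm that parental and mutant signals hold steady and that the MGBG-sensitive overexpressers remain viable.
5. Calculate T and f, adjusting the dose within tolerated limits if more blockade is needed.

These equations do not establish direct or selective inhibition, and MGBG also affects polyamine synthesis. The overexpression evidence rests on one cell background without purified-protein tests, so try both drugs on the new clone.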